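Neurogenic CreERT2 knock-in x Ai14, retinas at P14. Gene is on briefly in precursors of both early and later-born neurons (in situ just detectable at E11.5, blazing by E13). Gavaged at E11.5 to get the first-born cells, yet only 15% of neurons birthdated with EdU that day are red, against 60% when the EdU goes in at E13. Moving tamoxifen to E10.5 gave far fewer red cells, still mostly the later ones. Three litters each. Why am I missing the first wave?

Most likely the first-born cells pass through their expression window before they have made enough CreERT2 to recombine. The transcript is barely detectable at E11.5, protein lags behind it, and each precursor only expresses briefly. By E13 expression is much stronger, and enough tamoxifen remains from your gavage, which acts for a day or two, to label those later cells. Your E10.5 result fits: dosing earlier pairs fading drug with weak Cre, so you just caught less of the same later population. To check, stain E11.5 and E13 retinas together for the oestrogen receptor domain, each six hours after dosing, and compare nuclear intensity at identical settings.

Two other things could contribute. EdU at E11.5 also marks progenitors that divide again, so counting weakly labelled cells blurs the cohort. Rescore your existing sections for only the brightest nuclei, alongside a marker such as RBPMS for ganglion cells. It's also possible that some of the earliest neurons never express your gene, though 15% labelling alone doesn't show that.

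The cleanest way to separate weak Cre from a separate origin is a constitutive Cre at the same locus, if one exists, with EdU at E11.5. If most of the first-born cells are red, they belong to the lineage and induction is the limit. Failing that, co-stain E11.5 to E12 retinas for the endogenous transcript, Cre and an early neuronal marker.

For the next litters, I'd dose at E11.5, E12.5 or E13.5, keeping EdU at E11.5 and using short mating windows. The first wave is the population that loses label first as dosing is delayed. You could also try 4-hydroxytamoxifen, which acts within hours and clears sooner, at 25 to 50 mg/kg intraperitoneally, comparing E11.75 with E12.25. Even a little residual drug may favour the later cells, so check with E13 EdU. Give progesterone at half that dose and have foster mothers ready, or read the pilot at E15.5 to avoid delivery problems and the postnatal loss of ganglion cells.

Expect early labelling to stay sparse. Ai14 already recombines very easily, so changing reporter is unlikely to help, and a homozygous knock-in may disrupt the gene. To label the first wave selectively, look for a driver the later cells lack. If you need most of the first wave, use constitutive Cre and let EdU supply the timing.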